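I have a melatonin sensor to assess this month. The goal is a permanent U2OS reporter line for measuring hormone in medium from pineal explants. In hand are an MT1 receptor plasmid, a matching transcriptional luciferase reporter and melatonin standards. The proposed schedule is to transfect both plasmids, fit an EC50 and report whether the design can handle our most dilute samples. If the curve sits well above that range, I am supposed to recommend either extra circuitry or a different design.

I need to be sure that the curve I report represents the cells we will eventually use. The schedule measures a transient prototype, and the product will be a stable line.

That difference is large for angiotensin II sensing through AT1R in HEK-293T cells. Co-transfecting receptor and reporter there gives an EC50 over a hundred times higher than in a selected receptor-integrated pool, even though the pool also gets its reporter transiently. It isn't established that this carries over to MT1, my promoter or U2OS cells. I therefore can't just divide my transient EC50 by a hundred, and will have to measure both formats.

First, I'll use a high melatonin dose on co-transfected cells to see that the reporter responds. That is a useful screen, though the size of the response won't give me the EC50. For the same reason, I won't treat a plasmid ratio that improves the fold change as a fix for sensitivity.

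Second, I'll integrate MT1 by Sleeping Beauty transposition and allow about ten days for antibiotic selection. I'll work with the pool, without waiting to pick clones.

Third, I'll plate the pool beside parental cells. The pool gets the reporter, and the parental cells get reporter plus receptor. The reporter construct, total DNA, medium and timing must match, so I'll make up the DNA difference with empty vector.

Fourth, both get a complete melatonin series, from vehicle to plateau. I'll repeat this in independent runs and ask whether the EC50s are further apart than run-to-run variation would explain.

Finally, I'll inspect the pool's response at the concentrations expected in our weakest samples, since a curve's midpoint is not its detection limit.

I'll start the transposon construct this week and schedule the recommendation for after the pool's curve is measured.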